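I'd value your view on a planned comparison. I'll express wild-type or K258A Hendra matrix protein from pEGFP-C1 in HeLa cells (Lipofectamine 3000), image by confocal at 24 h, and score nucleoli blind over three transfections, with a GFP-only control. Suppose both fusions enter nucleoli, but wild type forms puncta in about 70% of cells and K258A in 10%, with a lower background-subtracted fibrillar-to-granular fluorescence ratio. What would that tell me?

The main alternative to altered targeting is a difference in abundance. Fibrillar centres and their surrounding dense fibrillar component occupy only a small part of the nucleolus, so their binding sites could saturate, leaving excess protein to brighten the granular component. As a rough illustration, a ratio of 3 at saturation would need about ten times more diffuse signal to fall to 1.2. Conversely, very low expression could leave puncta undetectable.

Either explanation requires a large, systematic difference between constructs. They share a vector and promoter and differ by one residue, while transient expression typically varies more than tenfold between cells, so their ranges should overlap substantially. A roughly twofold shift is unlikely to turn 70% into 10%. Because the mutation could also alter nuclear import or export, the useful check is to compare cells with similar total nucleolar fluorescence in the existing images.

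Failure to see the puncta could also reflect loss of the compartment itself. That would require the mutant to disrupt nucleoli much more than wild type does, which is less likely than lost binding and is easily checked with fibrillarin or UBF staining.

The result would indicate that K258A impairs accumulation in the fibrillar compartment while still permitting nucleolar entry, leaving the protein predominantly in the granular component. Lysine 258 is therefore important for sub-nucleolar targeting or retention. The comparison would not identify the mechanism, since alanine removes both a positive charge and a potential ubiquitination site.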